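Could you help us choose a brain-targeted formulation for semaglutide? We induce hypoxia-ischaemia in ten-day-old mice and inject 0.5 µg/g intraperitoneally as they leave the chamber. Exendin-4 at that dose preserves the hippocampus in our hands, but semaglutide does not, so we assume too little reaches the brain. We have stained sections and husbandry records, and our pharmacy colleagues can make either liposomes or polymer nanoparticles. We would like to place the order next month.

Hold the order until you know that delivery is the problem. Histology cannot distinguish a drug that never arrived from one whose benefit was offset by harm. At your dose, semaglutide can make injured pups hypoglycaemic within about half an hour and for at least a day, whereas exendin-4 tends not to. That can deepen the injury and kill pups, and a new carrier might leave it untouched.

Begin with the measurement most likely to change your decision. In pups that have undergone the insult, read blood glucose before either drug or vehicle, then at 30 minutes, 2 hours and 24 hours. Uninjured littermates cannot stand in for them. Also extract deaths per treatment from your husbandry records. Wherever deaths were scored as maximal injury, add a survivors-only summary.

If readings are low, feed 2 mg/g glucose and let repeat readings guide further feeds. Titrate the drugs separately, covering about 0.1–0.5 µg/g for semaglutide, given once because it is long-acting. A sensible candidate is 0.25 µg/g with glucose. Accept it only if it protects with normal glucose and no added mortality.

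Next, run that lower dose, your present dose and vehicle, each supplemented and unsupplemented. Protection that reappears at the present dose, relative to supplemented vehicle, points to masking by hypoglycaemia. Monitor temperature after pups rejoin their mother, so that cooling is not mistaken for a direct benefit.

Test your delivery assumption too. Intraperitoneal semaglutide can raise brain cAMP within 30 minutes in uninjured pups, so look for that indirect signal. Injecting under the skin slows the response without removing the glucose risk.

This explanation is likely but unproven, and nobody knows why the two drugs differ. If ordinary semaglutide protects after these changes, you may need no carrier. If glucose never falls, examine exposure, timing and power, and reformulate if exposure proves inadequate.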